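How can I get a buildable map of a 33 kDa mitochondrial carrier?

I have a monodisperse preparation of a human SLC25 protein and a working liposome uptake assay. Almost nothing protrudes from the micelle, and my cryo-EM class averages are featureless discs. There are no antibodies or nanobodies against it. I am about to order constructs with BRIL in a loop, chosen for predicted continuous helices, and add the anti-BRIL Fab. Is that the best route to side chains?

Borrow a relative's epitope first. A published nanobody binds the loop between transmembrane helices 4 and 5 of uncoupling protein 1, which shares your fold. Check that your equivalent loop is similar in length, poorly conserved among orthologs and tolerant of mutation.

Superpose that complex on your model and swap in the entire epitope-bearing segment, roughly 20 residues. Cross over where the backbones agree, keeping helical register and adding no linkers. Also copy neighboring donor residues that support the loop or touch the nanobody.

Next, give the nanobody the Fab-contacting framework residues of TC-Nb4, leaving its antigen contacts alone, so that it binds the universal anti-nanobody Fab, NabFab. Add NabFab and its elbow-stiffening nanobody, and confirm that all four proteins coelute.

BRIL supplies similar mass, but even junctions predicted to be helical can bend, so alignment on its Fab smears the carrier. Keep it as a fallback.

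Evidence for grafting comes from one target, so compare expression and uptake with wild type and inspect the carrier's own helices in pilot data. Don't interpret the borrowed loop as native.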